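Cells can react to being prepared, and so change before we measure them.

A heavy dose of a drug intended to preserve ribosomes with their partner proteins can instead weaken the evidence of partnership, probably by making the cell stop initiating protein synthesis.

Likewise, rinsing away serum before imaging strengthens calcium signals in one astrocyte line but barely affects another. Probably because lipoproteins are removed, two different genotypes end up with matching peaks.

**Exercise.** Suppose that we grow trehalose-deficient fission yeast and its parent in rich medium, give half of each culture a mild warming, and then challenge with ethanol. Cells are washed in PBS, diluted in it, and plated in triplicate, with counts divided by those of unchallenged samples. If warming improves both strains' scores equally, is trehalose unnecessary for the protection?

**Solution.** A preparatory step again precedes the readout, and may affect the groups unevenly. The buffer stands where the drug and rinse stood. If warming helps injured mutants endure buffer, it could mimic ethanol protection and make the genotypes look alike.

That is only a suspicion in fission yeast. However, *Candida albicans* tps1Δ cells do die in PBS, apparently from hypoosmotic shock, and measured survival equals true survival multiplied by the ratio of dilution recoveries in challenged and unchallenged cells. Withhold the conclusion. Hold every strain and treatment in PBS, medium and 1 M sorbitol for 20 minutes, or your longest handling time, and plate. If PBS losses vary among groups, repeat using sorbitol for all washes and dilutions, provided that it matches recovery from medium.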